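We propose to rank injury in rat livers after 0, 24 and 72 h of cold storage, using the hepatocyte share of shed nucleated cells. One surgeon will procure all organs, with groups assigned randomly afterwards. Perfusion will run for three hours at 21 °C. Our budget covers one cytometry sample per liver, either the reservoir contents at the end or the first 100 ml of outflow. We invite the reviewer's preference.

Surgical handling can dislodge cells, but with one surgeon and random assignment afterwards it should favour no group. My concern is that the score registers damage only when something leaves the specimen whole during collection. Any such measure can fall as damage grows, if the worst-affected material disintegrates or comes away after collection has stopped. A brief early sample is especially exposed to delay.

In this proposal the brief sample is the first 100 ml, and it does mislead. Expect its hepatocyte share to be roughly eight times lower after 72 h than after 24 h. Whether the cells lyse in storage or need sustained flow to detach is unsettled. Either way, the applicants would find that two extra days in the cold apparently improve a liver.

I recommend the reservoir. Severely injured livers yield their intact hepatocytes later in perfusion, so fluid accumulated over the whole run restores the order that the first effluent reverses. Please specify that the first 100 ml will be diverted and about 400 ml recirculated for three hours, under identical pressure limits for every organ. Collect the mixed perfusate before any fresh flush, and concentrate it at 200 g and stain within an hour. Count whole ASGR1-positive cells lacking CD45 and SE1, and report them both as a percentage of nucleated cells and as absolute numbers.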